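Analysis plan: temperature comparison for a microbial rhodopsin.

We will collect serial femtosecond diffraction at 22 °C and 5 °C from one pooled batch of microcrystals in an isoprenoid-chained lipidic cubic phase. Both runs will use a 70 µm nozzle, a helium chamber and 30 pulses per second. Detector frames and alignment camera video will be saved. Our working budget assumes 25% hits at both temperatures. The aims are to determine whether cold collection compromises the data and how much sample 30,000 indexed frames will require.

The lipid will be cooled substantially while probably remaining cubic, so a shared nozzle does not guarantee a shared beam path. Stiffened cubic phase can extrude wider and accumulate in lumps where a warm stream would be broken off by the pulses. Hits may roughly double, and overlaps may reduce the percentage indexed even as total indexed frames increase. Support for this is limited, and the mechanism is partly inferred, so we will test it under our conditions.

1. We will establish the cubic range of our mixture. If the matrix crystallizes at 5 °C, the model below will not be used. Otherwise, flow will be examined before phase change or damage.

2. The principal measurement will be stream diameter at the interaction point during X-ray exposure, because beam-off extrusion understates the widening. Since lumps fluctuate, we will average 60 readings per temperature. The ratio of cold to warm means is r.

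3. Assuming random dispersion, the warm hit fraction H gives a mean of λ = −ln(1 − H) crystals per shot, and the cold forecast is 1 − exp(−rλ). For illustration, 25% becomes about 44% if r is 2. A brief cold pilot will replace this approximate figure.

4. For each run, the expected single-crystal share of hits will be calculated as −(1 − H)ln(1 − H)/H, which is 86% and 74% in that illustration. Indexing far below expectation will prompt checks for spurious hits and damaged crystals.

5. The required frames will equal 30,000 divided by indexed frames per collected frame. Pulse rate and flow rate will convert this to time and volume. If overlaps dominate, multi-lattice indexing will precede any dilution, since modeled single-crystal yield rises until about 63% hits.

6. We will examine unindexed hits for multiple lattices and judge quality by merging equally sized subsets. Sharp wide-angle rings will be scored as ice or crystalline lipid. Diffuse scattering near 4.6 Å will count as evidence of fluid chains only, not proof of cubic structure.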